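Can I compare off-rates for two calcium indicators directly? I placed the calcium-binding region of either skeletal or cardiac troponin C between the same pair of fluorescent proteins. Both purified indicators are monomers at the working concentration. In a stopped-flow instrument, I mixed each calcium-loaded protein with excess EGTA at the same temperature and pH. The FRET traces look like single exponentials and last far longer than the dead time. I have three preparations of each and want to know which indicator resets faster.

Fit each trace to F(t) = F∞ + A exp(−kt), and compare the values of k. The indicator with the larger k resets faster, with a time constant of 1/k. Average repeated shots within each preparation, then report the mean and uncertainty across your three preparations. As usual, inspect the residuals and confirm that adding more EGTA leaves the rate unchanged.

Moving a tagging design between isoforms calls for more work when the signal depends on subunits assembling. CaMKII, for example, stays active because adjacent subunits phosphorylate one another. Tagging both ends leaves its α holoenzyme intact but appears, from cell lysates, to compromise the β sensor Green Camuiβ. Someone comparing those sensors would have to establish their oligomeric states before assigning a weaker or shorter response to the isoform.

Your indicators work as monomers. Calcium release and the resulting shape change occur within one chain, so the tags have no required complex to disrupt. Go ahead with the ordinary fits and choose the faster indicator on that basis.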